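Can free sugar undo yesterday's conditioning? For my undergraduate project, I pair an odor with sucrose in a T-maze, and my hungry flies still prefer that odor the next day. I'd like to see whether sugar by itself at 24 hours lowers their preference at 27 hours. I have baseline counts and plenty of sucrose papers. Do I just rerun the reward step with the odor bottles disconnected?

Best answer: Give the sugar in a housing-type vial instead. In maze tubes it is likely to leave the memory untouched. Keep the vial unscented too, because a new odor presented with the sugar protects the old memory.

House the flies in 25 ml vials with 3 ml of 1% agar and filter paper, around 23°C and 60% humidity. At 24 hours, give parallel groups five minutes in matching vials lined with dried sucrose paper or plain paper. Return them to sugar-free agar and test at 27 hours.

Your index is (rewarded-side flies − other-side flies)/total. Average two sets trained to opposite odors per replicate, and get at least ten replicates each. Plain-paper flies should still remember. So should satiety controls given five minutes of normal food, or sucrose three hours before training.

Vials work even after training in vials, so this isn't about switching contexts. The cause is unknown and the evidence is from a single lab, so pilot it first. Call a decrease reduced memory expression, as the memory may still be stored.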